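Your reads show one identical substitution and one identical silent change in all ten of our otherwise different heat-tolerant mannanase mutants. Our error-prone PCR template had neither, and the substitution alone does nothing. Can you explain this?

Your ten mutants almost certainly share an ancestor, since the same silent change would rarely recur independently. An early PCR error or minor template variant probably spread through the library before selection, with each clone's own mutations supplying the tolerance. A clean template read doesn't exclude this, because Sanger can miss variants below roughly 15 to 20%, which amplification or cloning can then enrich.

1. Sequence about 20 unselected clones from the same library. If most carry the pair, it probably just hitchhiked.
2. If it's rare, suspect an advantage. Reclone into fresh vector and compare heated with unheated activity, because extra expression from the silent change or backbone can mimic tolerance.
3. Revert the substitution in your best two mutants, since it might help only in combination.

If the pair proves neutral, test the other mutations singly and combine the winners. For your next library, use freshly colony-purified template and pool several independent PCRs.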